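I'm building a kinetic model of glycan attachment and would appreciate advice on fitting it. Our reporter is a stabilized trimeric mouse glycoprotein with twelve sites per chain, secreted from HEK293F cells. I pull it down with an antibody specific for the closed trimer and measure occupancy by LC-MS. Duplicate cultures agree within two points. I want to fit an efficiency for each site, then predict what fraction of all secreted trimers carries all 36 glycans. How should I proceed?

Start by remeasuring occupancy on trimer obtained through tag capture and size exclusion, and fit to those values. Your antibody samples the closed subpopulation, which can read around 20 percentage points or more too high at some sites, however far they lie from the epitope. Close duplicates and a stabilized reporter don't exclude this.

Your prediction magnifies any such error. Assuming independence, a site at 90% is filled on all three chains about 73% of the time, whereas at 70% that falls to about 34%.

1. Keep all secreted trimer as the model's stated population. Your current data would suit a model of the antibody-purified product.
2. Make at least two independent productions of His-tagged reporter. Purify half of each on nickel and half with your antibody.
3. Run the nickel eluate over a sizing column, discarding monomers and dimers. Inspect the trimer pool on a native gel, which establishes size but leaves folding open.
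4. Use one digestion and LC-MS procedure throughout. Calculate each site's occupancy as glycosylated signal/(glycosylated signal + unglycosylated signal).
5. Set each of the twelve route differences against its variation between productions. A grand mean could conceal a few badly affected sites.
6. For a cross-check, isolate trimers from the antibody flow-through. If the antibody captures a fraction f of trimers, the tag value should match f × bound occupancy + (1 − f) × unbound occupancy.
7. Fit and report the tag values, marking the purification route on every plot. For a first prediction, multiply the twelve occupancies and cube the product, stating that this assumes independence although vacancies may cluster.

Please don't build a constant offset into the model. The evidence is too slim to predict which sites shift or how much, and an antibody blocked by a glycan could push the other way. Finally, call your efficiencies apparent, since both routes miss chains degraded inside the cell.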